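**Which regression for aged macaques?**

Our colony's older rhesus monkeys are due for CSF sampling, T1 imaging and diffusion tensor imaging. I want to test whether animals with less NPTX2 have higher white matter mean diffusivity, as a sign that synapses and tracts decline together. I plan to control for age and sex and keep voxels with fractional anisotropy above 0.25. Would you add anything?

**Best answer:** Add a second model containing ventricular size. In middle-aged and older humans without dementia, most such associations weaken and lose significance with that adjustment, and your anisotropy cutoff would not reveal it. Treat this as something to check in macaques.

Regress ventricular volume on intracranial volume and save the standardized residual. Run your regression with and without it in the same animals. If the NPTX2 slope shrinks and its interval spans zero, call it inseparable from ventricular enlargement. That could be artifact or true degeneration, so publish both slopes with confidence intervals.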